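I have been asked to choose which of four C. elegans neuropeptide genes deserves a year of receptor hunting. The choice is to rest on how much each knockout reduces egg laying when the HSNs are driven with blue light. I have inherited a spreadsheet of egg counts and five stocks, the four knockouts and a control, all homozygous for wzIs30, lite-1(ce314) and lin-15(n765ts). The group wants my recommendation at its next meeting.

Most people would divide each mutant's mean by the control mean and pursue the lowest ratio. But two copies of wzIs30 disturb HSN development in some animals, and a knockout could make that more likely. My ranking might then reward sensitivity to the transgene, and we would spend a year seeking a receptor for the wrong peptide. Dividing by the control removes only the damage that the backgrounds share. Nobody has measured its effect on counts, so I cannot subtract it.

I need new counts from heterozygotes, whose HSNs normally develop properly. For each knockout and the control, I will mate wzIs30 homozygous males to otherwise identical hermaphrodites without the transgene. I will pick YFP-positive late L4 daughters, since fluorescence proves paternity, and give them all-trans retinal for 24 hours, keeping some without it. Then I will count eggs during 60 seconds of light in about 20 per group, with fresh crosses for every repeat.

Before ranking anything, I will examine HSN cell bodies, processes and vulval synapses in all five genotypes. Any knockout with persistent abnormalities gets flagged as possibly developmental.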